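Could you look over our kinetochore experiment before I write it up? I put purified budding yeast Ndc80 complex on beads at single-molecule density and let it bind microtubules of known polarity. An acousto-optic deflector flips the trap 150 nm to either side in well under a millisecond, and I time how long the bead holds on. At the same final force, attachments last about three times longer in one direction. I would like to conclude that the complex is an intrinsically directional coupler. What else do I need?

You need to see whether the difference survives when force rises slowly. Matching final forces assumes that the bond has no memory of how it was loaded. Your deflector delivers the load almost instantly, and such jumps can speed release in one direction enough to create an asymmetry. This is known for one dynein fragment, and the loading spike is only the suspected cause, so Ndc80 needs its own test. A larger data set or a cutoff on short events would leave the question open.

Using the same bead preparation, park the trap and drive the stage to and fro along the microtubule at constant speed. Aim for stiffness times speed of 5–6 pN/s. For a weak attachment, start with 0.025 pN/nm and 225 nm/s.

Score only events that begin unloaded, rejecting any in which the bead catches again on its way back to the center. Fit the final 200 ms of each force trace with a line, and use the slopes to build r(F), the true loading rate. Your linkage stretches, so this rate will vary with force and fall below the setting.

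For each direction, estimate the probability density of rupture forces, p(F), and the fraction still attached, S(F). The off-rate is k(F) = r(F)p(F)/S(F). Bootstrap the events for confidence intervals, and apply a Kolmogorov–Smirnov test to the two sets of rupture forces.

Include a known asymmetric binder, such as the nucleotide-free dynein motor domain, so that a symmetric result is meaningful. Compare your lowest-force rates with fluorescence dwell times, bearing in mind that the trap's upward pull may shorten attachments. If your complex is truncated, confirm its conformation too.

Finally, plot ramp and jump rates together, one panel per direction. Agreement supports your conclusion and lets you keep both data sets. If they differ, describe the asymmetry as protocol dependent and try a series of longer rise times, since no safe value is established.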